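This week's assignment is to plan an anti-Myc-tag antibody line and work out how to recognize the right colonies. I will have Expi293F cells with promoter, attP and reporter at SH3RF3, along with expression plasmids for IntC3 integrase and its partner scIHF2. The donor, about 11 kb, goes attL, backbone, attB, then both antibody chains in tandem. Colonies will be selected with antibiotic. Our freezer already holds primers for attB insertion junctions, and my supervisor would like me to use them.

Those primers would miss most of my targeted clones. With this combination of host, proteins and donor, selection mainly yields the intact plasmid recombined through its attL site. I should sketch the locus as promoter–attP–backbone–attB–cargo–attL–reporter, with whole-plasmid attB entry and a backbone-free insert as alternatives.

If I keep the donor, I need two PCRs on the selected pool, from the pad promoter into the backbone and from the pad promoter into the start of the cargo. Sequencing the products will show which routes to follow in the clones. If I want to rely on the freezer primers, I should remove attL so that the plasmid enters through attB.

In either case, several clones get both junctions read, their internal order confirmed by PCR and their copy number measured on a Southern blot.

My supervisor asks, "Can we count on dropping attL to work in our cells?" Yes, an attB-only donor does insert through attB at this pad. It still brings its backbone, and resistance alone won't prove targeting. We have no requirement to lose the backbone, so I will delete attL and use our primers.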